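Freshly crushed basalt can give up more material to a chemical extractant than basalt that has weathered for months. Crushing probably creates reactive surfaces, which leaching wears away. So if you subtract the fresh yield to estimate newly formed minerals, you can get less than nothing.

Now take malaria parasites engineered so that withdrawing a drug depletes a transport protein. The controls, kept on the drug, can already transport poorly, possibly because expression is never fully restored. Withdrawal changes little, and the protein looks unimportant.

In each case, the supposed zero has already moved in the direction we were looking.

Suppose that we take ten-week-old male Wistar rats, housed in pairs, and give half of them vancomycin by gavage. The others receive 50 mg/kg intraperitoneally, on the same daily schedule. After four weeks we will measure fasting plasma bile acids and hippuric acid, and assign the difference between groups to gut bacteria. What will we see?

Ask yourselves who in this experiment is untreated. Nobody is, and whatever both treatments accomplish will drop out of the subtraction. Our injected rats are the fresh basalt, or the parasites kept on their drug. The mechanisms differ, but the arithmetic is the same: we risk calling a large bacterial contribution a minor one.

And the injected rats do respond. You might expect a drug that crosses the gut wall poorly and leaves in urine to spare the intestine. Yet repeated intraperitoneal vancomycin lowers secondary bile acids and hippuric acid, typically somewhat less than oral dosing does. Bile may carry it in, although that remains a hypothesis. Taurine-conjugated primary bile acids should separate our groups better, rising clearly with oral dosing alone.

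So give each route its own vehicle group, sample on days 7, 14 and 28, and measure fecal drug and bacteria in both arms. If injection repeatedly lowers several secondary bile acids, do not subtract it.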